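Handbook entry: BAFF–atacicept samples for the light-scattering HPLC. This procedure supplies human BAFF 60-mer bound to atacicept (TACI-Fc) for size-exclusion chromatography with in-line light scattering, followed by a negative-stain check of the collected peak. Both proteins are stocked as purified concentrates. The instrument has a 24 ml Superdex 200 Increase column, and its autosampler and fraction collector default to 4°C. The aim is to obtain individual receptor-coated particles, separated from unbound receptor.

Most people would mix on ice, spin cold and inject the supernatant. That can leave only free atacicept to analyze, because nearly all the complex precipitates in the cold. The solid looks permanently crosslinked, but it dissolves at room temperature into intact, coated particles.

1. Put both proteins in 20 mM HEPES pH 8.2, 130 mM NaCl. Behavior in PBS has not been established.
2. Mix about 2.5 receptor dimers per BAFF subunit to provide an excess. This means 10–11 mg atacicept per mg BAFF, at final concentrations near 30 and 3 mg/ml.
3. Chill an aliquot, then rewarm it. Clearing shows that the precipitation reverses. Only if it stays cloudy should you try dilution, more receptor or a monovalent binder.
4. Leave the batch on ice for one hour and spin briefly at 4°C. This separates the complex from much of the free receptor.
5. **Keep the pellet, because it is your product.** Check the supernatant for BAFF before discarding it, since dilute mixtures may precipitate less fully.
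6. **Dissolve the pellet in the same buffer at room temperature.** Do any clarifying spin at that temperature too.
7. **Bring the autosampler, column, buffer and collector to room temperature.** Any chilled part could bring the precipitate back. Run at 0.6 ml/min and collect the early peak, ahead of free receptor.
8. Keep the fractions off ice, and confirm by SDS-PAGE that they contain both proteins.
9. Dilute to about 20 µg/ml, stain with 2% uranyl formate and image alongside BAFF alone. Aggregates also elute near the void, so look for separate coated particles about 340 Å across, compared with 220 Å for bare ones.

The mechanism and yield are unknown, and experience with the column and imaging steps is limited, so save a gel sample at each stage.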